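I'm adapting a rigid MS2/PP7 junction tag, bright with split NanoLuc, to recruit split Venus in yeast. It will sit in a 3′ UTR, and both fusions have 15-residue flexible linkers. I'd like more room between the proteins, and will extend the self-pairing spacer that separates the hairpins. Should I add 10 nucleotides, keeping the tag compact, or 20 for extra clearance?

Before choosing, consider that your extra room comes from a piece of double helix. Sites joined by a stiff, twisted connector turn away from each other as it grows, and line up again only after a complete revolution.

Ten nucleotides sounds like one revolution, but folded back on themselves they give five pairs, or about 165 degrees. The Venus halves could end up on opposite faces, and you might blame the dark cells on poor expression. Twenty give about 330 degrees, for 2.8 nm of extra distance.

I would take 20. With split NanoLuc in lysate, signal vanishes around 8 added nucleotides and partly returns around 18, probably because these approximate a half and a full turn. Flexible linkers don't rescue the bad orientation, while extra length in a good one merely dims the light. For Venus in yeast this is only a suspicion, and a new reporter can shift the optimum. Test your choice within a series of 0, 4, 8, 10, 16, 18, 20 and 22 added nucleotides at comparable RNA levels, and keep the best one beyond any dip.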